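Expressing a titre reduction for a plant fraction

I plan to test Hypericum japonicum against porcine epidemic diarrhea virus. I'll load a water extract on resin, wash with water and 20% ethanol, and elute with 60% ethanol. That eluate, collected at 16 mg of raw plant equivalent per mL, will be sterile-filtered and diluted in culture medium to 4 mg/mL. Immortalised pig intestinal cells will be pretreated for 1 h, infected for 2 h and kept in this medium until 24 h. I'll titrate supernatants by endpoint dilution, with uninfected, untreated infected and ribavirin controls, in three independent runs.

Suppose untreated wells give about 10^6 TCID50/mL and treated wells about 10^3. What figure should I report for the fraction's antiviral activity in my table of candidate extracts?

The arithmetic gives a 3 log10 reduction, but I need to ask what caused it. Yield reduction assays were developed for defined compounds added from concentrated stocks, so that very little solvent reaches the cells. They rely on treated and untreated cells being equally able to make virus. Does this fraction meet that condition?

It comes off the resin in 60% ethanol, and no drying step is described. Going from 16 to 4 mg/mL is only a fourfold dilution, which leaves about 15% ethanol, or roughly 2.6 M. Cells generally tolerate around 0.5 to 1% for a day. Even if residual wash liquid and evaporation halved the concentration, I would expect most of the monolayer to die. Dead cells make little virus, so this could easily explain the whole thousandfold drop, and 10^3 TCID50/mL might be mostly leftover inoculum. None of the listed controls contains the ethanol, so all could behave perfectly across three runs.

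The plant constituents might also be toxic at this dose. I can't size that effect in advance, and the ethanol would mask it.

I would report no antiviral figure, and mark the entry as not interpretable because of about 15% ethanol. I would evaporate or freeze-dry the eluate, redissolve it in medium or with a final DMSO concentration of at most about 0.5%, and repeat as a dilution series with a matched vehicle control and viability measured on uninfected cells over the same exposure. The table can then give the log reduction at a non-toxic concentration, with EC50, CC50 and selectivity index.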